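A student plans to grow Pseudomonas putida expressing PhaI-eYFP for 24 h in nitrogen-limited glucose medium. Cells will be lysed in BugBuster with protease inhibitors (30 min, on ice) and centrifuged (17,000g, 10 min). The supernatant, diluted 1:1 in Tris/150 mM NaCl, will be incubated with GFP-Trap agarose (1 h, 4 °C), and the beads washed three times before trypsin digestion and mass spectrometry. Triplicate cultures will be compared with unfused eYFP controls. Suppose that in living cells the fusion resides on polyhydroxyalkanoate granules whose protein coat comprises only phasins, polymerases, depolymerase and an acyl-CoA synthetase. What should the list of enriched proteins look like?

The first thing to follow is where the granules go. Intact granules are large enough that many will be removed at 17,000g, although this polymer is only slightly denser than water and some small ones may remain. Meanwhile, BugBuster's detergent can strip phasins from the surface. The beads will therefore probably see detergent-solubilized PhaI-eYFP plus some remnant granules with damaged coats. Direct partners such as PhaF should survive that better than enzymes that merely share a surface with PhaI.

The second issue is what the bait acquires after lysis. The detergent releases envelope lipoproteins and porins into the same mixture as an amphipathic phasin and newly exposed hydrophobic polyester. They then have about ninety minutes to adsorb or share micelles with the bait, and diluting the detergent does nothing to discourage this. Unfused eYFP controls for binding to the beads and tag, but it carries neither a lipid-binding surface nor polymer, so these passengers will score as specifically and reproducibly enriched. Very little carryover is needed, because proteins such as OprL, OprI and OprF are far more abundant than the granule enzymes, and mass spectrometry can detect a small fraction of them. Three mild washes are unlikely to remove them all.

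I would therefore expect a list that differs from the true coat in both directions. PhaI should dominate, probably with PhaF, while the polymerases, depolymerase and acyl-CoA synthetase may be weak or missing. Alongside them, expect envelope lipoproteins, other membrane proteins and some chaperones that were never on granules in living cells. To identify these passengers, mix isotope-labelled untagged cells with the tagged cells before lysis, since proteins acquired afterwards will carry both labels. Genuine partners that exchange quickly will do so too, so confirm any new candidate by imaging or proximity labelling in intact cells.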